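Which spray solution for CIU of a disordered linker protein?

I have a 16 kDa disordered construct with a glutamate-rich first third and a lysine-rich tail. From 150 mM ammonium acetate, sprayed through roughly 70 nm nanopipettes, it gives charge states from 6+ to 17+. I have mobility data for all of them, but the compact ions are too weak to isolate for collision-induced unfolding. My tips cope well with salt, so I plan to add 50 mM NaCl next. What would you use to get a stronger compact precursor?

Best answer: Your spectrum arises from a mixture of solution conformations that become kinetically trapped during electrospray. Compact chains generally pick up few charges, and extended chains pick up many. Your acidic region can attract the basic tail, but dissolved ions screen that attraction and open the chain. Salt can make folded proteins look smaller, yet here expansion should outweigh any tightening by sodium adducts.

**Leave out the NaCl and reduce the ammonium acetate.** I would proceed as follows.

1. Plot charge along the full construct to confirm the opposing regions.
2. Calculate I = ½Σcᵢzᵢ² from every ion's concentration and charge, including volatile ones. You are at 150 mM, and your plan would reach 200 mM. Exchange into about 20 mM ammonium acetate if the protein tolerates it.
3. Test other buffer chemistries separately. Tris-HCl may favour compaction and phosphate expansion, so I alone cannot rank them.
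4. Hold tip size and gentle source settings constant, and record mobility for all charge states.
5. Normalise each collision cross section (CCS) distribution to unit area, multiply by that state's fraction of the spectral intensity, and sum. Compare the mean and compact fraction across replicates. One state alone hides movement between states.
6. Isolate an intense, low-charge ion whose measured mobility is compact.

To confirm that the change begins in solution, compare CCS across sodium adduct counts within one charge state, expecting little difference. Also run a folded protein of similar mass, which should not expand with salt. With spare material, look for slower NMR diffusion at higher salt. Coarse-grained simulations can check the direction too.

This advice rests on one disordered protein, without unfolding curves, so verify it on yours. Like-charge repulsion or specific metal binding could reverse the trend. Read the results as relative population shifts, since they are not exact solution structures.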